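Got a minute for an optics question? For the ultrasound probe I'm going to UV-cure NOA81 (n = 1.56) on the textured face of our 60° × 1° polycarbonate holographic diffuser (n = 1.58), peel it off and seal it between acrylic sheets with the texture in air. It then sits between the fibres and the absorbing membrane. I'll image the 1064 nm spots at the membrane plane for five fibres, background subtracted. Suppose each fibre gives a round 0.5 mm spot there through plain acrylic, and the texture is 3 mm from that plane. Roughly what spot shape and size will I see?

Let's ask what copying a diffuser by casting relies on. The optical function has to live in the surface shape, and the cast has to come away intact. A volume hologram would fail the first condition, but our textured diffuser works by refraction at surface slopes. The cast swaps hills for valleys, which reverses those slopes, and because their distribution is essentially symmetric, we keep the same spread.

Release is the next question, since casting is easiest with a nonstick mould such as silicone, and we are putting an adhesive on plastic. NOA81 grips glass and metal much better than it grips most plastics, so a promptly and fully cured film should peel from this shallow relief. We would need widespread tearing or flattening to lose the pattern, and that would be evident on peeling. We should illuminate from the adhesive side, since polycarbonate absorbs much of the UV.

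Then we need enough index contrast. Deflection scales roughly with the index step to air, which is 0.56 for the copy and 0.58 for the original. We retain about 97%, giving roughly 58° by 1°, and dispersion at 1064 nm trims that only slightly. Sealant filling the texture would erase the effect, but we are keeping it in air.

Now we can draw the fan. Taking the angles as full widths at half maximum, the long axis spreads by 2 × 3 mm × tan 29°, or about 3.3 mm. The short axis spreads by only about 0.05 mm. Combining each with the original 0.5 mm spot gives roughly 3.4 mm and 0.5 mm.

We should see a soft-ended line about 3 to 3.5 mm long and 0.5 mm wide for each fibre, lying along the diffuser's wide-angle axis, possibly with some speckle. If a millimetre of that 3 mm path is acrylic, the length will be nearer 2.9 mm.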